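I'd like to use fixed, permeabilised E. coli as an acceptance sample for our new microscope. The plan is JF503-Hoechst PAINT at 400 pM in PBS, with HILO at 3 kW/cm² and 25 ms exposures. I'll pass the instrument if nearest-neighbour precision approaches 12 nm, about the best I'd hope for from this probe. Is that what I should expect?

Your test credits the instrument with a number that also depends on the sample's medium. Even where a solution isn't needed to make molecules blink, it can alter their brightness, probably by changing their surroundings. In PBS, expect something nearer 18 nm, so you could reject a sound microscope.

The 12 nm figure belongs to Tris with cysteamine (MEA). The probe requires no switching buffer, but gives more photons per frame in that mixture. Its binding times are much the same, so don't omit the thiol for fear of extra blinking.

Prepare 100 mM Tris, 100 mM MEA and 10 mM NaCl on the day, and set the pH to 8.0 last. Image one field in each buffer at identical settings, washing three times between them, and calculate precision before merging localisations. Judge the microscope on the Tris–MEA result.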